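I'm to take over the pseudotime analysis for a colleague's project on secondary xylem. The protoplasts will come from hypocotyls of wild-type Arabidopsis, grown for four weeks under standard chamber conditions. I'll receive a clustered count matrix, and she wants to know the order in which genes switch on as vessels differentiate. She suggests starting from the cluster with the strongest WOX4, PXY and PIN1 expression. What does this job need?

When would that starting point worry me? In poplar wood, those markers can land on ray parenchyma and invert its lineage, something to check there because not every lab sees it. But that mix-up requires rays, and young Arabidopsis grown normally has none. Her suggestion is sound.

I'll place the root in the WOX4/PXY/PIN1 cluster, compute pseudotime along the vessel branch, and fit a smooth expression curve for each gene. Then I'll sort the genes by when their curves rise and send her that list.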